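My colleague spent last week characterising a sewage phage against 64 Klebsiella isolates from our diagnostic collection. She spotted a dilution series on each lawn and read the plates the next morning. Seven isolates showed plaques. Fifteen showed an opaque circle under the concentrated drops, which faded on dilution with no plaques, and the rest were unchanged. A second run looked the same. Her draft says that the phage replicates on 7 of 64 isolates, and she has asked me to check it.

The plates establish seven hosts and leave fifteen unresolved. A plaque needs successive infections to travel through agar before the lawn matures. A phage can miss that deadline and still multiply in liquid, occasionally a thousandfold. Claiming 22 hosts would also be unjustified, because capsule depolymerase alone can leave such circles.

She should inoculate exponential broth cultures of the fifteen at roughly 0.1 phage per cell, sampling immediately and after 24 hours of shaking at 37 °C. After removing cells, she should count plaques on the propagation strain and calculate log10(final titre / starting titre). This needs at least two independent runs in duplicate, with phage-only, isolate-only and propagation-strain controls.

An isolate joins the host range, labelled "amplified in broth without forming plaques", if its titre repeatedly rises beyond counting error and any phage-only change. Most probably will not, but even a few would matter beside seven. Until then, her draft should say that fifteen further isolates gave opaque zones without plaques and that their host status is undetermined.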